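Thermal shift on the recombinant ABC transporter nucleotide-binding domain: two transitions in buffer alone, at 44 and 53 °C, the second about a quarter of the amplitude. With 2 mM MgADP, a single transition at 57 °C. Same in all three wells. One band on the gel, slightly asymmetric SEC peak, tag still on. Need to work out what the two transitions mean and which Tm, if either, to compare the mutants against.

My best bet is a mixed population: empty protein melting at 44 °C, and roughly a fifth stabilized by nucleotide carried through the purification, melting at 53 °C. Saturating MgADP would then put everything into one bound state at 57 °C. That fraction is rough, since dye amplitudes don't track populations exactly.

The next candidate is a monomer/dimer mixture, possibly tag-mediated, given the asymmetric SEC peak. The third is separate unfolding of the RecA-like and helical subdomains, which become coupled with ADP bound. One gel band excludes none of these.

I'll test them in this order:

1. I'll take a UV spectrum. An A260/A280 above about 0.7 suggests nucleotide or nucleic acid. Denaturing an aliquot and running the supernatant on HPLC against ADP and ATP will identify it.
2. I'll titrate ADP from substoichiometric to 2 mM at fixed magnesium, including a magnesium-only control. If small additions grow the upper transition at the expense of the lower, that supports partial occupancy.
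3. I'll treat with apyrase or alkaline phosphatase, repurify and melt again. Collapse to one transition near 44 °C would settle it, and that treatment would go into every prep.
4. If both transitions survive, I'll melt the front and back SEC fractions at matched concentration, plus a dilution series and tag-cleaved protein. Changing proportions would implicate oligomers or the tag, so I'd use cleaved monomer. A fixed ratio would favor subdomains, which I'd follow up by CD.

For the mutants, I'll use the nucleotide-free Tm as the stability reference, provisionally 44 °C, and report the Tm in 2 mM MgADP separately against 57 °C. I won't fit one Tm across both transitions, and if both prove intrinsic, I'll report both derivative peaks. Every plate gets wild type, with buffer, protein concentration, dye and ramp rate matched.

The trap is that a binding-defective mutant may purify empty and lose the upper transition without being any less stable.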